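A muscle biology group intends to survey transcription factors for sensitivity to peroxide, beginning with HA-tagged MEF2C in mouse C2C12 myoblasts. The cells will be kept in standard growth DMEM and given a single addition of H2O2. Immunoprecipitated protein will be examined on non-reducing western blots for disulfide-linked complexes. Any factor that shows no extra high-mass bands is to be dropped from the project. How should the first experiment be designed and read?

**Question 1. Would a negative blot in the usual medium justify dropping MEF2C?**

No. Standard DMEM contains 4.5 g/L glucose, and glucose can determine the answer in this assay. Tagged p53 overexpressed in HEK293T cells shows no clear complexes after a peroxide bolus in high glucose, yet shows about as much as with diamide after low-glucose culture. Increasing the dose or exposure time does not recover that signal. Whether MEF2C in myoblasts behaves this way is unknown, so the group should test both media before calling it insensitive.

**Question 2. What exactly should the group do?**

They should divide one culture between DMEM with 4.5 g/L glucose and DMEM with 1 g/L. As no adaptation time has been established, the first run should include overnight and several days in low glucose. Every culture condition needs an untreated dish, an H2O2 dish and a diamide dish as the positive control.

Treatment should last about 15 minutes, a timing borrowed from p53, whose diamide complexes peak then and mostly resolve within an hour. They can then block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and immunoprecipitate the HA-tagged protein. Each sample is run both reduced and unreduced. Disulfide-linked complexes are the high-mass bands found only in the unreduced lane.

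**Question 3. How does the blot determine their next move?**

They first compare each peroxide lane with the untreated lane from the same medium, discounting bands that are equally strong in both. If peroxide induces complexes in both media, they keep MEF2C and continue in their normal DMEM. If it does so only in low glucose, they keep MEF2C, continue in low glucose and report both outcomes with the concentrations. If diamide alone produces bands, they try supplying peroxide continuously with glucose oxidase, which gives p53 complexes at a lower level than diamide, before deciding whether to drop the factor.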